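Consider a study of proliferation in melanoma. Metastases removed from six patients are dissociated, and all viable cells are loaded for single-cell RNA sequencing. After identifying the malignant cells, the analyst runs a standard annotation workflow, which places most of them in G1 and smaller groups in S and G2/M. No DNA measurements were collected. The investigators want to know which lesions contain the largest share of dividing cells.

A G1 majority can mislead when Seurat's default markers are applied to cells unlike their source, such as purified S-phase mouse embryonic stem cells. These samples, however, are human tumors with no selection by phase, the kind of material the markers came from. Use the labels as usual. Normalize the counts, run CellCycleScoring on the malignant cells together, and divide each lesion's S and G2/M calls by its malignant cell total. Check that MKI67 and TOP2A are concentrated in the cycling group, and remember that G1 also includes resting cells.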